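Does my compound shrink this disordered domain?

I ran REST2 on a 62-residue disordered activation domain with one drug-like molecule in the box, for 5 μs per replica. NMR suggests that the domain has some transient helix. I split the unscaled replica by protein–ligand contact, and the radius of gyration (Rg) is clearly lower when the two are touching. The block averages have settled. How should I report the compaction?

Best answer: You need a separate ligand-free (apo) simulation before calling it compaction. Unbound frames can be about 1 Å more expanded than apo even when they look converged, which could explain your whole gap. The ligand may capture compact conformations and leave extended ones behind in a poorly sampled remainder. The evidence is limited, so check the size and direction in your system.

Match the force field, box and temperature ladder, and run for a comparable time. Call frames bound when any protein and ligand heavy atoms are within 6 Å. Report ΔRg = Rg(bound) − Rg(apo), adding blocking errors in quadrature. Also report unbound minus apo. If that rivals your original gap, the gap is not evidence of compaction.

Then examine helicity, because compact helical states can gain population while mean size stays put. Calculate Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for apo and bound. Compare the population at low Rg and high Sα, varying both thresholds to check robustness.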